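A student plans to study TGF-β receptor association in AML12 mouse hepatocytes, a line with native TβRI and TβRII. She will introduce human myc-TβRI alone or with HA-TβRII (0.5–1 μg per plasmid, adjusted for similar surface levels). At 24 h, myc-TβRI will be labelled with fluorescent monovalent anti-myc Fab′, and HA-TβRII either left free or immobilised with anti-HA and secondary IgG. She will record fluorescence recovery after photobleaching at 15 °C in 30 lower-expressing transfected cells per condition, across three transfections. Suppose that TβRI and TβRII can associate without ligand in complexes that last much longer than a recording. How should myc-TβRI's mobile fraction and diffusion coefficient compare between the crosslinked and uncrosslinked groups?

The useful comparison is between complex lifetime and recovery time. For a bleach radius of roughly 1 μm and a diffusion coefficient of roughly 0.03 μm²/s, the characteristic recovery time is about 8 seconds, and a recording lasts around a minute. Your complexes persist much longer, so a TβRI bound to immobilised TβRII stays put throughout, while unbound TβRI diffuses normally.

Native TβRII could compete for myc-TβRI, forming complexes that anti-HA cannot capture directly. To erase the effect, it would have to substantially outnumber HA-TβRII. Native receptors typically number roughly thousands to ten thousand per cell, whereas even dimmer transfectants usable for FRAP probably carry tens of thousands or more. Competition should therefore only trim the difference.

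HA-TβRII could also run out if myc-TβRI were in large excess. A tenfold excess would limit immobilisation to about a tenth of the labelled receptors, but she is matching surface levels, so the bound share should depend mainly on affinity. Internalisation could add immobile signal too, but at 15 °C it is far slower than a one-minute recording.

She should see a lower myc-TβRI mobile fraction in the crosslinked group, with essentially no change in the diffusion coefficient of the receptors that remain mobile. For illustration, if 30% of otherwise mobile TβRI were bound to HA-TβRII, a mobile fraction of 0.70 would fall to about 0.49. Uncrosslinked complexes diffuse almost as fast as single receptors, because membrane diffusion depends only weakly on size, so removing them from the mobile pool barely changes the recovery rate.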